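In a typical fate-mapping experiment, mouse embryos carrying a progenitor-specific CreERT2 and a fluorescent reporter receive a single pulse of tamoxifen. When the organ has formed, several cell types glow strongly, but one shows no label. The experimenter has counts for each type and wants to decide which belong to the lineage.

The usual reading equates unlabeled with unrelated, which assumes that enough progenitors recombined. Yet expected labeled descendants equal true descendants multiplied by recombination probability. That probability can differ over tenfold between Rosa26 reporters, and brightness does not predict it. A real fate can therefore vanish beside glowing neighbors.

To separate the two factors, change only the reporter. Pulse littermates carrying different reporters, compare labeled cells per live cell within several litters, and search for the missing type with the more efficient one. Until then, report only that it was not detected.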